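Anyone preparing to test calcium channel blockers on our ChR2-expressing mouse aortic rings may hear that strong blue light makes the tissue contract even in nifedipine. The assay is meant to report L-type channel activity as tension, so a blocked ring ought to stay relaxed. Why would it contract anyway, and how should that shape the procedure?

The contraction depends on external calcium, which probably bypasses L-type channels by flowing through ChR2 itself.

1. Stay below 0.1 mW/mm², where nifedipine abolishes contraction. Minutes of brighter light also alkalinize isolated aortic cells, probably because protons exit through ChR2. Dim light prevents both effects, whatever their routes.
2. Settle for partial force, because driving rings to their maximum can hide a working blocker.
3. Start at 0.05 mW/mm² and include 1 µM nifedipine in every run, to show that the response can be blocked.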